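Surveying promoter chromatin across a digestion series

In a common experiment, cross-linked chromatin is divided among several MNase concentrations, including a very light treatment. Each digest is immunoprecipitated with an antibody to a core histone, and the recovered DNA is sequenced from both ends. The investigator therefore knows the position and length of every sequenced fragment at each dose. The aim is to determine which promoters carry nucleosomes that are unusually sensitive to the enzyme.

Look for these fragile nucleosomes among the short fragments of the lightest digest. Even mild treatment cuts them internally, so a nucleosome-sized window misses them. An all-size profile also fails, because intact nucleosomes swamp a class that may form only a few percent of the library.

1. Disable filters that discard short inserts. Split each digest into fragments under 140 bp and fragments of 140–200 bp, checking that the boundary lies just below the mononucleosome peak.

2. Pool consistent replicates within each concentration. Normalize each size class in each digest to its own total, as counts per million (CPM). This makes the scarce short fragments visible.

3. Call candidates from the lightest digest's short track. Call ordinary nucleosomes from the longer class pooled across digests.

4. Require five fragments per candidate. To exclude ordinary breakdown products, also require either no overlap with an ordinary nucleosome or at least fourfold more normalized short than long signal in the lightest digest.

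5. Regress log2(short CPM + pseudocount) on log2(concentration), taking the median of sample medians as the pseudocount. Remove the slopes' GC trend with LOESS (span 0.1).

6. Plot corrected slope against rank, scaling both axes to a range of one. Call the low tail fragile, up to where the smoothed curve's slope first drops below one. Flag promoters with such a position within 200 bp upstream of the start site.

Flagged promoters should show a light-digest short peak inside the mononucleosomal trough. After heavy digestion, short fragments should instead mirror the ordinary array.

Calculate depth as fragment count × 170 bp / mappable genome size, aiming above 240 overall and 1.3 for light-digest short fragments. Missing calls do not prove depletion. The evidence comes mainly from fly and yeast, and the signal neither measures absolute occupancy nor distinguishes unwrapped nucleosomes from hexasomes or remodeling intermediates.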